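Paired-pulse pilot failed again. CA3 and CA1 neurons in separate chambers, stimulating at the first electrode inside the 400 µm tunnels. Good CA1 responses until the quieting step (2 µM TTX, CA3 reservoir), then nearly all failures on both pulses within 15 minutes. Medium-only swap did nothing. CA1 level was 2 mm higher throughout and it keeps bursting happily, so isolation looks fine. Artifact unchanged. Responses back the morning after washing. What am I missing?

Most likely, TTX is blocking the axons at your stimulation site, so quiet CA3 with glutamate receptor antagonists instead. The first tunnel electrode sits just inside the CA3 entrance, and 2 µM is far above the tens of nanomolar that impair conduction. The higher CA1 level opposes entry, but flow through axon-filled tunnels may be too weak to keep that first stretch clear. CA1 bursting shows only that its chamber is protected, and the artifact shows only that current is delivered. Your medium control and overnight recovery both fit.

I'd try these in order:

1. Replace TTX with CPP and CNQX on the CA3 side, starting at 50 µM each (10 µM NBQX and 50 µM APV block the same receptors). These suppress recurrent bursting, including bursts triggered by spikes traveling back from your electrode, while leaving axons excitable. Wait 20 minutes, then confirm that CA3 bursts are gone and CA1 responses persist. Some isolated CA3 spikes may remain. Keep the 2 mm pressure head, since leakage would now block the synapses you're measuring.
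2. Record the axonal volley on a downstream tunnel electrode, if the artifact allows. Losing it under TTX confirms failed initiation or conduction. If it stays intact while responses fail, look for block nearer the terminals, antagonist leakage, or reduced CA1 excitability after losing CA3 drive.
3. If residual firing matters, try 5 to 10 µM muscimol on the CA3 side, provided the cultures are mature enough for GABA to inhibit.
4. If you must use TTX, move stimulation deeper, ideally 250 to 300 µm from the CA3 entrance, and keep CA1 higher. Establish threshold before TTX and use about 1.5 times that. The block may reach this site too, so check that responses hold. Titrating TTX from 10 to 50 nM is a last resort, because partial sodium channel block can itself distort the paired-pulse ratio.

Before collecting data, require a stable first response for 20 to 30 minutes after quieting. Start with pairs 50 ms apart every 15 to 20 seconds, reject trials near CA1 bursts, and check that both pulses produce equal volleys, so changes in recruitment don't masquerade as plasticity.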